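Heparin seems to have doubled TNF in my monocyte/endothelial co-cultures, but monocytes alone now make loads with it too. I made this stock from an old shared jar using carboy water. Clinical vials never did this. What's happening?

Your new stock is most likely contaminated with endotoxin, from either the carboy water or the shared jar. Monocytes respond to tiny amounts, and heparin can enhance that response. Since they make TNF alone and clinical heparin never did this, I'd set these co-culture results aside.

Run monocytes for about four hours with the following, then measure TNF:

- Compare the suspect stock, clinical heparin at the same dose, and medium alone to confirm that the stock is responsible.
- Test an equivalent volume of carboy water, and jar powder dissolved in endotoxin-free water, to find the source.
- Preincubate the suspect stock with polymyxin B at 10 µg/mL, alongside 1 ng/mL LPS with and without it. Losing the response supports endotoxin, but heparin binds polymyxin, so TAK-242 at about 1 µM on the cells is a cleaner test.

If TLR4 inhibition stops the LPS response but not the stock's, suspect other microbial material, such as lipoproteins. An LAL assay can help too, but include a spike recovery control because heparin interferes.

The practical fix is preservative-free clinical heparin, or fresh low-endotoxin powder in certified endotoxin-free water and plasticware. Filtering or ordinary autoclaving won't rescue the stock. Check any other reagents made from that carboy, too.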